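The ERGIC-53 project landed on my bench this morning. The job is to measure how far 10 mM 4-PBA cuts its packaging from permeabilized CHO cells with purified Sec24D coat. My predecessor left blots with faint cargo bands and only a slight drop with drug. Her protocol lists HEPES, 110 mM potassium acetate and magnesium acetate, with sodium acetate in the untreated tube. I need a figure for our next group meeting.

Before ordering a better antibody, I should count the carboxylates. There is over ten times more acetate than drug, and acetate can occupy the B-site arginines that both drug and cargo need. That might account for the faint bands and the small drop. Even her salt control adds a possible competitor.

So I will switch to 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Permeabilizing in the old buffer is fine, provided I wash and resuspend in the new one. The coat proteins need dialyzing into chloride, and the untreated tube gets 10 mM NaCl.

After 10 minutes at 37°C, I will blot the vesicles and divide the ERGIC-53 treated/control ratio by the mean for syntaxin 5, membrin, Erv46 and Rer1, provided they track together. I expect to lose about half the packaging. Sec24D L750W will show me full blockade.

I cannot blame acetate yet, since nobody has pinned down the size of its effect. I will run both salts side by side at equal ionic strength, with and without 4-PBA.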